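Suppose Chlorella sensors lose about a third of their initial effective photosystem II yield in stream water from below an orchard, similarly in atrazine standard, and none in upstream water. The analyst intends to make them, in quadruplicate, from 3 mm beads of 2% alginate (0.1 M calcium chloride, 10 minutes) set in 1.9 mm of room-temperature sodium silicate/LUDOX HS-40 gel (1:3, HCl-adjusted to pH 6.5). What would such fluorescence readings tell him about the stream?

The readings would tell him that the water below the orchard contains something that inhibits algal photosynthesis, and that it is absent or undetectable upstream. Its effect is about equal to that of the atrazine standard, which is consistent with a photosystem II herbicide entering along that stretch.

Atrazine blocks electron transfer at the plastoquinone-binding site of photosystem II, lowering the effective yield. Small molecules of this kind diffuse through silica hydrogel and alginate, and the standard confirms that they reach the cells and produce a response.

Could the loss instead reflect algae injured by silicate, salt or confinement? Gelation at room temperature and pH 6.5 is mild, and the alginate keeps the cells apart from the setting silica. More decisively, all the sensors are made alike and compared with their own initial yields. Cells declining from encapsulation would also decline in upstream water, yet those lose nothing. Encapsulation damage therefore does not explain the drop of a third.

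The response measures an effect that several compounds share, including other triazines and diuron, so naming the substance would take chemical analysis such as LC-MS. He can report that, at the time of sampling, the downstream water reduced photosystem II yield by about a third, an activity roughly equivalent to the concentration of atrazine in his standard.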